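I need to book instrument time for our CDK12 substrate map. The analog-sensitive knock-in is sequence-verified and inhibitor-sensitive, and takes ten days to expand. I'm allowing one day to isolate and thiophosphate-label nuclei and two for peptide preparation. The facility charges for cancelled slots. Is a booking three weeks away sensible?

Your calendar assumes that a tool which passes a loss-of-activity test will also pass a production test. It may not. Inhibition can have a large effect however little enzyme there is, while detection requires a certain quantity of newly modified material.

With CDK12, nuclei from a perfectly good knock-in can fall short of that quantity. Low kinase abundance and prior phosphorylation of the sites are both plausible reasons. You could meet your deadline and spend the slot on a thin list lacking even polymerase II.

I would hold the booking and use the coming weeks to express additional tagged CDK12-AS in that line. It can yield several times as many sites, though the evidence for that size is narrow. Allow time for an immunoblot showing increased kinase and an immunoprecipitation showing bound cyclin K.

Then set aside a few days for trial labeling, alkylation and a thiophosphate ester blot. Run four lanes: wild-type, knock-in and overexpressing nuclei with analog, plus overexpressing nuclei with ordinary ATP. When the third lane clearly outdoes the others, book the instrument, leaving time to grow at least two replicates of about 1 mg nuclear protein.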